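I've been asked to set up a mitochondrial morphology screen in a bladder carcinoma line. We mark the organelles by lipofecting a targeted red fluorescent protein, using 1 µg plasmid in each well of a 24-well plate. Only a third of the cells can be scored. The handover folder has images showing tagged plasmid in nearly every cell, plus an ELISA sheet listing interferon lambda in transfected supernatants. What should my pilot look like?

I should take the plasmid down as far as twentyfold while leaving the lipid exactly where it is. That means triplicate wells with 1, 0.5, 0.25, 0.1 or 0.05 µg, plus some with only lipid.

Why go down? The images tell me DNA is getting in, and the ELISA suggests the cells notice it. If their response is shutting off expression, pushing in more would be self-defeating. For the same reason, I'll drop my habit of equalizing total DNA with backbone plasmid. I don't know for certain that it would spoil things, but it puts back what I'm trying to remove.

At 24 and 48 hours I'll count live cells and red cells, and check that the mitochondria are bright enough to segment. I want the least DNA that keeps scorable cells at their maximum. I'll also repeat the ELISA at every dose.

I'm borrowing this from PC-3, where the immune explanation is still only probable, so I won't promise an improvement until I've seen our plate.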